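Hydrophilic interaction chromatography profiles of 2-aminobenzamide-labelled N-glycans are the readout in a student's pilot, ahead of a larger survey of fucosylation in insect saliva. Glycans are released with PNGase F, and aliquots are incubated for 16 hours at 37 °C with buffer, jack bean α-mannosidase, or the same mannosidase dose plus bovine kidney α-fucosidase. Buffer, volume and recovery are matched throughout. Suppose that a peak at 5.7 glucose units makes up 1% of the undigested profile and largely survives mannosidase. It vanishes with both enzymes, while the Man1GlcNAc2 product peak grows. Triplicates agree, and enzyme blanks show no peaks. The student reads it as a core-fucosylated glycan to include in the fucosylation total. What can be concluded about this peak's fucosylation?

Your matched conditions and triplicates make handling losses an unlikely explanation, and the blanks show that the enzymes contribute no fluorescent peaks. Something in the fucosidase preparation therefore helps remove this peak. Whether it does so by removing core fucose depends on whether the shifts add up.

Labelled Man1GlcNAc2 runs at roughly 2.6 glucose units, and a core fucose adds about half a unit. If your peak ends up there, it loses about three units, so most of the change must come from other sugars. If those were exposed α-mannoses, mannosidase alone should have removed them, since core α1,6-fucose does not ordinarily prevent trimming. You would expect the peak to move to a little over 3 units, then to Man1GlcNAc2 when fucosidase is included. Its survival at 5.7 instead suggests a blocked or slowly digested arm. Core α1,3-fucose offers no explanation, because PNGase F does not release those glycans.

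What else could the second enzyme supply? It might remove a fucose that blocks an arm, but that would not demonstrate core fucosylation. A preparation from kidney may also carry traces of other glycosidases, such as hexosaminidase, which could remove a cap and let mannosidase finish. The amounts make this a real risk. If an aliquot held 100 pmol of glycans, your peak would be 1 pmol, and clearing it in 16 hours would take only about a femtomole per minute. A minor side activity could plausibly do that, equally in every replicate, and blanks without substrate would never reveal it.

The growth of Man1GlcNAc2 cannot distinguish these routes, because fucosylated and unfucosylated precursors would both end there. It also cannot be assigned securely to this one peak, as other glycans feed the same product. Although 1% barely changes the pilot total, the same reasoning could misclassify peaks throughout your survey.

You can conclude that the peak is sensitive to the combined preparations, but its fucosylation is unestablished, and core fucose alone does not explain its behaviour. Report it as unassigned and leave it out of the confirmed total. Before counting it in the survey, examine that peak by LC-MS/MS, looking for a deoxyhexose in its composition and fragments placing it on the labelled GlcNAc.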